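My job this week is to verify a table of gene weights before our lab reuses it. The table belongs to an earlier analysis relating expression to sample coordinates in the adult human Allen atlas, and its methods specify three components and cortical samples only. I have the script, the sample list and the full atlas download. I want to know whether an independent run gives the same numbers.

Partial least squares weights depend on which samples go in. If I were building gradients to explain cortical myelination or aerobic glycolysis in this atlas, I'd keep every structure, since cortex-only gradients explain those maps less well. But I'm verifying a table defined by cortical samples. Adding the rest would change the very weights I'm checking, making any mismatch uninterpretable. I'll use the listed samples, repeat the original processing, fit three components with expression predicting coordinates, and compare weights gene by gene, allowing for arbitrary sign flips. The cortical restriction stays.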